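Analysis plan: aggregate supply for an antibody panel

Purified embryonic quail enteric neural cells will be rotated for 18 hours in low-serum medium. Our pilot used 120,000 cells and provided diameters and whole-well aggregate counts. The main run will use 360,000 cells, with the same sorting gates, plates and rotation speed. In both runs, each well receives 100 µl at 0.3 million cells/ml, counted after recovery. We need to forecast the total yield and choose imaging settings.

The usual forecast multiplies yield by the increase in cell input and leaves diameter unchanged. It fails when the extra cells make the suspension denser than roughly 0.5 million cells/ml, where aggregates tend to become smaller and their number rises more than proportionally. Here, however, every well has the same volume and density as before. The extra cells simply fill twelve wells instead of four, so proportional scaling is appropriate.

We will forecast total yield as twelve times the pilot's mean count per well, which is three times the pilot total. We will retain the pilot's objective and number of fields per well.

At 18 hours, we will tile each well to obtain its count. For sizing, we will allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl to centre the aggregates. At least 50 will be measured under the pilot's inclusion rules, with small or loose clusters recorded separately. We will report yield and diameter for each cell preparation and divide the aggregates among the antibodies as planned.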